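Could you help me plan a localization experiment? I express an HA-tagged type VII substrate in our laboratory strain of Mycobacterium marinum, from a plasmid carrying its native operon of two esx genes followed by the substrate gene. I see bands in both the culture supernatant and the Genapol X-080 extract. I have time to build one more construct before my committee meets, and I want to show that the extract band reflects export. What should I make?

Delete both esx genes from the plasmid, keeping the promoter and the substrate's ribosome-binding site, coding region, motif and tag. A secretion motif mutation is tempting, but it can eliminate the supernatant band while leaving the Genapol band intact, making your signal look like background.

Blot whole cells, supernatant, extract and extracted pellet from both strains. Accept the control if HA is clearly detectable in cells but absent from both extract and supernatant. Support for this choice comes from a single substrate, so your own blot must confirm it.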